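A gel-shift label is meant to reveal extra sulfur on a protein by making that protein run more slowly. But subunits joined in pairs can emerge as labelled singles, probably because labelling breaks a delicate sulfur bridge. You then report a form that the test itself made.

In radiochemistry, heating an amino acid ester with fluorine-18 is meant only to attach the isotope. Base in the mixture can also scramble the molecule's handedness, even when a neutral salt is used, probably because that salt flushes basic ions from a cartridge. In each case the procedure converts what you wanted into something closely related.

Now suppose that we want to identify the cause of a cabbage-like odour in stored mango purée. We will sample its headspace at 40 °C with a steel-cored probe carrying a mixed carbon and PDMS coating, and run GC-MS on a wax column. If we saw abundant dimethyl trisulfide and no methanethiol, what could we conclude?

Notice that an unstable molecule must survive our handling to be counted. Whenever it doesn't, the original reads low and its products read high. Methanethiol is our bridged pair, or our single-handed ester, and trisulfide may be what we turned it into. We could blame the wrong odorant. And unlike the protein chemist, who can run an unlabelled portion, we can't simply omit the suspect step.

So we could not conclude that methanethiol is absent. Even with carbon in the coating, steel-cored probes can miss hundreds of µg/kg, and they may exaggerate polysulfides. Oxidation on steel is only a proposed explanation, and laboratories disagree about the effect, so test it. Put a thin extraction film and one glass-jacketed PDMS stir bar in the same still headspace for 150 minutes at 40 °C, and desorb them together. Compare that pair with your probe on purée spiked with 10 µg/kg of methanethiol alone, looking for recovered thiol and no added polysulfide.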